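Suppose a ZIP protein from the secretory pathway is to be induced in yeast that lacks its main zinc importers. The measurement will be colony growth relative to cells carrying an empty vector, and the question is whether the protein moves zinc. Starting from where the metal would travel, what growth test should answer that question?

An ER/Golgi ZIP moves stored zinc into the cytosol, so cytosolic zinc can rise despite weak uptake. Assume it rises enough to inhibit growth. This holds for Catsup expressed from pYES2 in ZHY3 and needs checking elsewhere. Activity then produces smaller colonies, which ordinary complementation would score as failure.

It follows that chelating zinc should help and supplying more should hurt. Therefore, plate both strains under induction with no additive, 20 µM TPEN, or 3 mM ZnCl₂. Since relative growth also rises when the control suffers, require absolute improvement on TPEN. Interpret that improvement, together with selective zinc sensitivity, as consistent with transport into the cytosol.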